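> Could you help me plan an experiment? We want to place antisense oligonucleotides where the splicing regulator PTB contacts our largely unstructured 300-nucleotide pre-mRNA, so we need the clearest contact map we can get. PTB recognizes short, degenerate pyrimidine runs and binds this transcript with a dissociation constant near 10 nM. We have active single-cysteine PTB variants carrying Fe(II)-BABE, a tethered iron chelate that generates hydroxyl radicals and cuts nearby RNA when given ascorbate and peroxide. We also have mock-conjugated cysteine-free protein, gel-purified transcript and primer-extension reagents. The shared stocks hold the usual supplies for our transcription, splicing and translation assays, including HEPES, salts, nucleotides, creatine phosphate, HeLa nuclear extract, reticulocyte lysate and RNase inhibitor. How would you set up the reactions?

The natural design is purified RNA and conjugated PTB in plain buffer, on the expectation that the cleanest mixture gives the clearest map. Several objections to it fall quickly. The variants are active, the transcript has little structure to bring distant segments near the iron, and the mock conjugate will expose background cuts and reverse-transcriptase stops.

The untested premise is that tight binding means binding in one position. A 10 nM dissociation constant describes the whole transcript. PTB is known to have four RNA-binding domains, and 300 exposed nucleotides probably offer many short pyrimidine runs. If each complex adopts a different arrangement, cleavage will be spread thinly or will mark sites never occupied in a nucleus. Lowering PTB would reduce multiple loading, but would not distinguish sites of similar affinity.

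Other RNA-binding proteins could do so, by covering incidental sites and stabilising the functional arrangement. HeLa nuclear extract supplies the relevant ones. Reticulocyte lysate is cytoplasmic and rich in haem, which reacts with peroxide, so it is the poorer choice.

Against extract stand radical scavenging, catalase and competition from endogenous PTB. These could weaken the signal, although radicals generated beside the RNA are harder to intercept than those causing diffuse background. On balance, ambiguous binding on naked RNA seems the greater threat to oligonucleotide placement. Confidence that extract will sharpen the map is moderate.

The reactions should therefore be assembled under splicing conditions, with about 10 nM transcript, 50 to 100 nM conjugate, HEPES, potassium and magnesium salts, ATP, creatine phosphate and RNase inhibitor. Nuclear extract, dialysed to remove glycerol and thiols, goes in at about 10% and 30%, beside an extract-free lane, with the mock conjugate in each condition. After ten minutes at 30 °C, a brief ascorbate and peroxide pulse is followed by thiourea quenching, RNA extraction and primer extension. The oligonucleotides should target pyrimidine runs beside the conjugate-dependent cuts that persist or sharpen in extract.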